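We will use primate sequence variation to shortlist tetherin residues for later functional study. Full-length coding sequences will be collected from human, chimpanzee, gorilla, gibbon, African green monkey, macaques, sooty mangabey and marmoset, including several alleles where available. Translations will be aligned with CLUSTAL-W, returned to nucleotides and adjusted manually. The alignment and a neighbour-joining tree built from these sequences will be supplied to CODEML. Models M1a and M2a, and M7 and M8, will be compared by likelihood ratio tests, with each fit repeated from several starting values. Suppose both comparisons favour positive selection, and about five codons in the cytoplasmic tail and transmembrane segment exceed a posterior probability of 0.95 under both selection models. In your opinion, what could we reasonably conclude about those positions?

I first wonder what the neighbour-joining tree does besides supplying a framework. Built from one short gene, it could misplace branches and make a single substitution look like several. To change the shortlist, though, errors would have to create repeated changes at these particular codons. The splits between apes, Old World monkeys and marmoset should be easily recovered, while uncertain branches among close relatives carry few substitutions. I would expect little effect, and a rerun on the accepted species tree would confirm that cheaply.

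Next I consider the alignment, since manual adjustment can manufacture amino acid differences. Human tetherin lacks five residues in its cytoplasmic tail, so codons bordering that gap deserve inspection, and removing gapped columns would discard those five positions altogether. However, these sequences are similar enough that misalignment is unlikely to explain a signal spanning both the tail and the transmembrane segment.

The extra alleles also introduce transient polymorphisms, which CODEML treats as substitutions. That would matter for a site supported mainly by variation within species, but a few alleles should add little beside the divergence between species.

I would therefore conclude that these codons are good candidates for recurrent positive selection and a sound shortlist for mutagenesis. Their location fits pressure from viral antagonists, since SIV Nef targets the tail and HIV-1 Vpu the transmembrane segment. The analysis does not identify the selective agent or establish any residue's function, and it may miss other selected sites. I would next swap residues between species and measure restriction and antagonist sensitivity.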